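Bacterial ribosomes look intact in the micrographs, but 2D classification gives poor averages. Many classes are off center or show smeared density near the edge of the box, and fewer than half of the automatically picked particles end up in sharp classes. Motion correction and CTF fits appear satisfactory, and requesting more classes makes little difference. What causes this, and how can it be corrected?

The likeliest cause is poorly centered picking, possibly made worse by a tight extraction box. More classes cannot rescue particles that are cut off or lie beyond the alignment search range.

Overlay the picks on a dozen micrographs. If they fall on ribosome edges or between neighbors, repick with a blob diameter of about 200 to 280 Å and a minimum separation of 150 to 200 Å, excluding carbon and contamination. Then center your best classes and use them as templates, low-pass filtered to 20 to 30 Å.

If the picks look right, confirm the pixel size and check the box. A 70S ribosome is about 250 Å across, so use a 400 to 450 Å box with a 280 to 300 Å mask. Re-extract with recentering from the 2D alignments, remove duplicates and classify again, widening the translation search if needed. Binning to 3 or 4 Å per pixel makes these tests quick.

If the centers are sharp and only the edges are smeared, you are seeing neighboring ribosomes, which is usually harmless. Tighten the mask slightly, and dilute the next sample twofold if particles touch.

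Pairs that persist in sparse areas may be 100S dimers. In species with long-form hibernation promoting factor (which E. coli lacks), these can appear even in a purified 70S fraction. Hand-pick pairs and classify them in a roughly 700 Å box. If they share a consistent 30S to 30S contact, center and mask on one ribosome for refinement.

If picking remains unreliable, train Topaz or crYOLO on about a thousand well-centered particles. Before discarding mediocre classes, try 3D classification, which often recovers good particles and separates free 50S subunits.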